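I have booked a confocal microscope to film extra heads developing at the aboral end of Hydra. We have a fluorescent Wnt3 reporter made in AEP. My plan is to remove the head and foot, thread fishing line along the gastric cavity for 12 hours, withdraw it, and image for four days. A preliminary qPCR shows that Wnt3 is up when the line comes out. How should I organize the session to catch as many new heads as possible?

Postpone the booking until you have run a bench pilot, because this plan may leave you with no ectopic heads to film.

The larger problem is the background. Prolonged transverse wounds produce ectopic heads in Basel and 105, but essentially none in AEP. All three induce Wnt genes, so your qPCR confirms only a wound response.

The other problem is the regenerating oral end, which probably recovers its inhibitory ability first. Even Basel will give few or no aboral heads unless you remove that end again.

1. Obtain Basel, and test it beside your reporter and its parental stock.
2. Cut off the head and foot immediately before inserting the line.
3. In one group from each stock, pass the line across the middle of the column for 12 hours. The Basel group is your positive control.
4. In another, thread lengthwise for 12 hours, withdraw the line, and cut away the oral half. Follow the aboral piece.
5. Impale intact animals as a negative control, and include an immediate-withdrawal group to isolate wound duration.
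6. Four days after injury, count ectopic tentacles per animal, including both lone tentacles and those on complete heads.
7. If you want to test TCF dependence, compare recovery in 5 µM iCRT14 with 0.05% DMSO. The inhibitor should lower the counts.
8. Use the pilot frequencies to decide how many animals to mount.

If Basel responds and your stocks do not, suspect their background before your technique. You could then film Basel in transmitted light and reserve the reporter for early wound signaling.

Evidence for the strain difference is limited and concerns transverse wounds. AEP failure after lengthwise threading is an extrapolation, which step 4 checks before you pay for microscope time.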